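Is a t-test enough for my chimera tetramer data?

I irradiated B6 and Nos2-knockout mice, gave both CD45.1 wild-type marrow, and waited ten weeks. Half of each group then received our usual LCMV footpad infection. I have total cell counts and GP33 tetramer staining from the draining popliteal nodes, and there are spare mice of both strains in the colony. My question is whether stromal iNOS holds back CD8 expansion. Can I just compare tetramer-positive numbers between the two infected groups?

Best answer: That comparison is only interpretable once you show that nodes swell in both kinds of chimera.

Inflamed nodes trap circulating lymphocytes, including the precursors your tetramer detects. Irradiated iNOS-deficient hosts can fail at this even though intact knockouts swell normally. You could therefore find fewer specific cells and conclude that iNOS helps proliferation when it really restrains it.

1. Run unirradiated mice of both strains alongside the chimeras, with infected and uninfected animals in every group. Ideally, also give both hosts knockout marrow. Knockout-into-knockout mice show whether the intact phenotype survives transplantation.

2. Pilot a harvest before effectors leave, perhaps around day 4, and sample blood and spleen later.

3. Always take the same nodes. Record total cells, bystander lymphocytes, and specific cell number and frequency.

4. Do the decisive check. Within each group, divide the infected geometric mean cellularity by the uninfected geometric mean. Repeat with bystanders alone. A ratio near one, when controls swell, means trapping failed.

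5. Fit `log(count) ~ group * infection` to those counts. The interaction and its confidence interval compare swelling between groups. A wide interval does not establish similarity.

6. If trapping is comparable, compare specific counts. An increase in knockout hosts that matches intact knockouts supports suppression by radioresistant cells, which include some leukocytes as well as stroma.

If trapping fails, call the stromal contribution unresolved. Even equal counts could conceal opposing effects, and percentages cannot repair unequal priming conditions. You could then try conditional deletion without irradiation, or coculture with fixed cell numbers, although culture may exaggerate suppression.

The evidence for this defect comes from few animals, and its mechanism is unproven, so let your own ratios decide. Keep the intact comparison even if everything swells, since transplantation can alter responses in other ways.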